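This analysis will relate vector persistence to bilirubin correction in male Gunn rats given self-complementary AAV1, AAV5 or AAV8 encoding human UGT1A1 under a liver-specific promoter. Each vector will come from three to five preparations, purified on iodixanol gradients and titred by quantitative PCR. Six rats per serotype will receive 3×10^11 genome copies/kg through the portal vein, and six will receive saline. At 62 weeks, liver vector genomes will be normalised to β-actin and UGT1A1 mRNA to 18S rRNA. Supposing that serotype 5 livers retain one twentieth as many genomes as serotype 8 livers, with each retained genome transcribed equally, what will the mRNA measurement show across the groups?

Let's write the relationship on the board: mRNA equals retained genomes multiplied by output per genome. We have fixed the second term as equal, and both measurements come from liver at 62 weeks. Any differences in uptake or episome loss are therefore already included in the genome count. Normalising to β-actin DNA and 18S rRNA preserves the ratio, provided those references are comparable between groups.

We might wonder whether the serotype 5 material was simply defective, since a PCR titre counts genomes without showing that particles are infectious. To explain the gap, though, a fault would have to remove about 95% of the activity across three to five preparations while sparing serotype 8. That is unlikely. It would also only change our explanation for the low genome count, leaving the predicted mRNA the same.

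Could the weaker signal fall below detection? A twentyfold difference is only about 4.3 PCR cycles, so serotype 8 would itself have to be near the limit for us to lose serotype 5. With a self-complementary vector and a human-specific assay on DNase-treated RNA, we should have room.

So we expect serotype 5 livers to contain about one twentieth as much human UGT1A1 mRNA as serotype 8 livers, with similar mRNA per genome. Saline livers should show no human transcript. Serotype 1 should fall wherever its own genome count places it, which the supposition does not specify.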